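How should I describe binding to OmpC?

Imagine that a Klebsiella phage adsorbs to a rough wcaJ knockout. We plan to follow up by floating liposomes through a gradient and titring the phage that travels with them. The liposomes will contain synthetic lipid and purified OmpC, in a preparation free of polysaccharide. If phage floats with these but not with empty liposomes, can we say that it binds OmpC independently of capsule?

That would be the correct description. The time to hesitate is when the whole argument rests on rough cells. A Klebsiella mutant missing one capsule gene can still carry large polysaccharide and take up plenty of phage, as the K7 ΔwcaJ strain does with GH-K3. This varies from lab to lab, so a claim based only on such cells calls for checking them directly.

Your claim rests on liposomes that contain no polysaccharide. Capsule cannot contribute to binding in a tube where it is absent, and the empty liposomes control for sticking to lipid or drifting up the gradient. That reasoning holds whatever is on the surface of your knockout, so you do not need to characterise the knockout further to make this statement.

Carry out the flotation as planned, with equal lipid and equal phage input in both preparations. Repeat it with independent batches and report the share of input phage recovered in each floating fraction. If recovery depends on the protein, state that the phage binds OmpC without requiring capsule.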